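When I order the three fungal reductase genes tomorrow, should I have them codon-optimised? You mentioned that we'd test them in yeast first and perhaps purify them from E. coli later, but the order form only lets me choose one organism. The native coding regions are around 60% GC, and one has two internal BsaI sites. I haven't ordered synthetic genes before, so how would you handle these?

Yes, optimise all three for Saccharomyces cerevisiae. At 60% GC they are a poor match for yeast, and yeast-optimised genes usually express adequately in E. coli. Use a Rosetta strain there, since yeast favours an arginine codon that is rare in E. coli, and reorder only if a winner expresses badly.

Submit the protein sequences, checking first against homologues for misannotated introns and targeting peptides. Tell the tool to exclude BsaI and any other cloning sites you use, which removes those two silently. Add your cloning ends after optimising, and omit the stop codon if the vector supplies a C-terminal tag.

For a first order, I'd buy sequence-verified clones. Fragments are cheaper, but you'll need to sequence a few colonies. Before paying, translate each final sequence and simulate the assembly.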